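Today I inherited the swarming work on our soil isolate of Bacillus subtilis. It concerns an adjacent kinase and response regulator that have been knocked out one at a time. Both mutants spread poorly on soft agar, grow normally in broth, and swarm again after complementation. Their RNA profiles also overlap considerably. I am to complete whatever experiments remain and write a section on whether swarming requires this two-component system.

Writing "required" now could credit the system with a job that cells do perfectly well without it. A kinase left alone may phosphorylate other regulators, and a regulator left alone may be activated by other donors and stay on. Both singles could therefore stall because of the protein they retain. Complementation repairs function and partnership together, so it would succeed either way. My plan has to centre on a strain lacking both.

1. I will build the double deletion, reusing the outer flanks with compatible junction primers. All three mutants must be unmarked and in frame, with no functional domains left from the deleted genes.
2. I will return the missing gene to each single and both genes to the double, at near-native expression. The wild type and all three mutants get empty-vector controls.
3. I will measure every strain's swarm in the same runs, comparing the double directly with the wild type and each single. To count as normal, its confidence interval must exclude a meaningful reduction, which I will define beforehand. A nonsignificant difference is insufficient.
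4. I will base the verdict on the double. A defect rescued by both genes means normal swarming needs the system. Normal spreading means it is dispensable on these plates, although redundancy or a role elsewhere remains possible.
5. If only the singles fail, I will put each gene back into the double separately. A returning defect implicates that lone protein, and a phosphorylation-site mutant will test whether phosphotransfer matters. I will also measure expression of the remaining partner and neighbouring genes to catch overexpression or construction artefacts.
6. I will draw the candidate regulon from the double versus wild type, flagging changes confined to the singles as possible side effects.

Evidence for this kind of reversal is thin, and cross-talk is only a proposed cause, so my own strains must settle it.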